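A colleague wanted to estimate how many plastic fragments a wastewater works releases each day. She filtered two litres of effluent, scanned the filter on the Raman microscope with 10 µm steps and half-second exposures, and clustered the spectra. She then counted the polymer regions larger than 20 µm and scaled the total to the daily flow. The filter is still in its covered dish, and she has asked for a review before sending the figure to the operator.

Recount the fragments from a darkfield photograph, using Raman only to identify them. Short exposures give weak spectra, especially at edges, so clustering leaves rims and even whole fragments unassigned. Her discharge figure inherits that loss and could be about half the true value. Area usually suffers more.

She should clamp the filter flat and photograph it so that a 20 µm fragment covers more than about 50 pixels. After a light blur, she should threshold against the local mean brightness, with separate passes for large and small objects, and check misses and false detections against several hand-marked images. Each object then needs about 20 s of signal near its centre and a library match. If she measures a random n of N objects, daily discharge is the confirmed plastic count multiplied by N/n, divided by two litres, and multiplied by the daily flow in litres.

Simply doubling her figure would be unsafe, because laboratories report mixed results. She can test her own map by overlaying it on the photograph, rejoining split regions and taking longer spectra from unassigned particles.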